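Many processes give their best at moderate drive and decline when pushed further. Take gel implants coated with water-attracting chains to prevent scars. Short chains can work well, but let them grow thick and scarring can exceed that on an uncoated implant, probably because the surface roughens.

Or take yeast built to destroy one protein when a plant hormone arrives. Very abundant hormone receptor can leave more protein than a moderate supply, possibly by occupying target and disposal machinery separately. These cases share a curve, though not a mechanism.

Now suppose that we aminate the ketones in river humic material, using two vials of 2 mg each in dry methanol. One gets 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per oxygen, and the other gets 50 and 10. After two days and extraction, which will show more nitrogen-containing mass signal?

Our second vial bets that more drive means more product, which fails once a peak is passed. Read reagent for chain length or receptor, and you should suspect that it will reveal fewer ketones.

Where the peak lies has to be learned, and in the one river material for which we know it, the first vial wins about twofold. The second does little better than a fivefold underdose, and nobody knows why. So begin at 10 and 2, flank that with lower and higher doses, and select the maximum in nitrogen-containing signal and extracted nitrogen. When you want more conversion, lengthen the reaction from two days to seven, and budget for poorer carbon recovery.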